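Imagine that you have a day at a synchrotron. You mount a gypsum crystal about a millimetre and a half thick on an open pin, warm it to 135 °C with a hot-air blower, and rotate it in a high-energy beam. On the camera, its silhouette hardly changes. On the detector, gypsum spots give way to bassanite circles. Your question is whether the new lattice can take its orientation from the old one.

Crush some fresh gypsum to micrometre size before you apply any heat. That choice matters more than the quality of your beam. Take what passes a 35 µm sieve, hold it uncovered at 130 °C for an hour, and transfer it in absolute ethanol to a carbon-coated grid. Then collect electron diffraction from several grains, working fast because electrons also dehydrate the sample. When a former single crystal is full of pores yet still gives one lattice of spots, you have evidence of inherited orientation.

Why did the beamline miss it? Think about where the water goes. Your blower sweeps the outside, but water released inside apparently gathers in pockets, where gypsum dissolves and bassanite grows afresh in arbitrary directions. A millimetre or two is enough for this. The silhouette survives, and the skin may even carry parallel needles, but your beam mostly sees the scrambled core.

We do not know the thickness at which the behaviour switches. To find it, run progressively thinner crystals on the same instrument.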